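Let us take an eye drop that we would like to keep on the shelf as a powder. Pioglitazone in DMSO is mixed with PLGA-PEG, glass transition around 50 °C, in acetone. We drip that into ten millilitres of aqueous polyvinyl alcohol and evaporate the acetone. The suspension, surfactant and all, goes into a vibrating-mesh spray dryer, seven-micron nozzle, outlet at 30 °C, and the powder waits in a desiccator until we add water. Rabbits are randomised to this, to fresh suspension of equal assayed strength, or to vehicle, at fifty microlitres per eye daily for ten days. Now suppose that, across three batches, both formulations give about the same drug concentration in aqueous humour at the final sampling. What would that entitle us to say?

We notice first that the particles pass through a dryer, where a softened polymer could fuse into lumps that never redisperse. Our outlet temperature, however, is about twenty degrees below the stated glass transition. Water and residual DMSO will narrow that margin, but evaporation cools the droplets, and we have left in the polyvinyl alcohol, which dries around the particles, helps keep them apart and dissolves again when we add water. The seven-micron apertures are also far wider than the particles this sort of precipitation usually makes, roughly one or two hundred nanometres across.

For drying damage to matter here, it would have to change how much drug reaches the inside of the eye, and that is what we have measured. Because the two formulations have equal assayed strength, we cannot be hiding poorer delivery behind a larger dose. Randomisation guards against favouring one group of rabbits, the vehicle group gives us the assay background, and three batches make a single lucky drying run an unlikely explanation.

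Provided the concentrations are clearly above that background, we are therefore entitled to say that the reconstituted powder delivers pioglitazone to the aqueous humour about as well as the fresh suspension does, at the time sampled after ten days of daily dosing. How tightly we can define “about as well” depends on the scatter among animals, so we should report the ratio of the two concentrations with its confidence interval. The statement covers powder stored for as long as ours sat in the desiccator, and an expiry date would come from the usual storage series.

That is the result we hoped for. We can dry this formulation, keep it as a powder and bring it back with water without an evident loss of delivery, which gives us good reason to take the powder forward.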